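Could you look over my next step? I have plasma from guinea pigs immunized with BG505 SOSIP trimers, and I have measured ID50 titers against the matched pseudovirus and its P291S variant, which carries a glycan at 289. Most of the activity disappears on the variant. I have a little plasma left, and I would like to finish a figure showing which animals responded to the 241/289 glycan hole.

Antibodies to two different sites, the hole and neighboring C3/V4, lose activity against P291S. Your titers fit either, so spend the remaining plasma on separating them.

Run the parent beside S241N, P291S and T465N, each as a single knock-in, plus a glycan 339 deletion and a 357–360 mutant. If volume allows, add changes at 396 and deletions of glycans 363 and 392. Include a known hole antibody and a broadly neutralizing control. Express each ID50 as a percentage of the parent's, and flag anything under 50%.

Then judge each animal's full profile. A drop on S241N that spares most C3/V4 mutants favors the hole, though some fusion-peptide antibodies also drop there, so confirm the footprint. A drop at 357–360 or 396 means only "C3-region." If that comes with glycan 339/392 dependence and intact S241N activity, favor C3/V4, however complete the P291S escape. If it comes with T465N loss while both other knock-ins are tolerated, favor C3/465, remembering that T465N is untested on guinea pig C3/V4 antibodies. Label animals that drop only on P291S as unresolved.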